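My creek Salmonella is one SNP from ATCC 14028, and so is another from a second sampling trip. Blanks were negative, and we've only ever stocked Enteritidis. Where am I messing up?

You may not be messing up. ATCC 14028 is a common Typhimurium control, but its descendants also occur in rivers, livestock and produce, and can match lab stocks exactly. With two trips, clean blanks and no 14028 in stock, a real creek isolate is my best bet, though SNP distance can't settle it.

Blanks can miss sporadic carryover, so ask whether anyone sharing your hood, incubator or media QC bench, or your sequencing facility, handled 14028 and when. If so, discard any shared opened media.

Your Enteritidis stock could also be mislabelled or mixed. Streak it and both saved creek isolates, then test several colonies of each with O:4 and O:9 antisera. Typhimurium is O:4 and Enteritidis is O:9. If the control has O:4 colonies, sequence one and replace the stock. If the creek isolates aren't O:4, check sample IDs and resequence fresh extracts elsewhere. Resequencing can expose a swap, but can't exclude contamination during culture.

Compare the whole assemblies with the reference too. Engineered markers or transposons indicate lab origin, while extra natural plasmids or prophages favour time outside. Usually there are neither, which settles nothing.

The best test is to split a fresh creek sample at the bank with a lab that doesn't keep 14028, and include a field blank. Independent recovery would justify looking for a source upstream, though one negative proves little. Meanwhile, keep both results and report them as a lineage found both in labs and in the environment, with the source unresolved.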